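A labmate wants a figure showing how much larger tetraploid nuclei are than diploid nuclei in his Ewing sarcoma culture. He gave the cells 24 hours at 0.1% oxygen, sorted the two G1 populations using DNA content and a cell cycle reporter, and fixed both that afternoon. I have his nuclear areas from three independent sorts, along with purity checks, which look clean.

Hypoxia followed by sorting makes me check the timeline. Exposed diploids can develop enlarged nuclei over subsequent passages, and then I'd need a never-exposed reference grown equally long. These were fixed on the day of sorting, though, so they had no passages in which to drift. They are the right comparator for his question. I'll divide the tetraploid median area by the diploid median within each sort, plot the distributions on the same bins, and give him the three ratios with their spread.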